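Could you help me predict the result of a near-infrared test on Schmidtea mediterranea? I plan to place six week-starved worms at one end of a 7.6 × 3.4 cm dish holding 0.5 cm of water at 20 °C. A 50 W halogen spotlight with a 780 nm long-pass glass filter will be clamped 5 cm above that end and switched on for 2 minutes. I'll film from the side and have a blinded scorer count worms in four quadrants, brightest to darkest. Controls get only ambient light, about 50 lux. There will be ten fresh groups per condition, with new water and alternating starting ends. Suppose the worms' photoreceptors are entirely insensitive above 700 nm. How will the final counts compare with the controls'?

Let's follow the energy. A halogen lamp emits mostly infrared, and our filter passes much of it. Water absorbs strongly near 1,450 nm and beyond, and appreciably around 1,200 nm, so we are putting a heater over one end of the dish. Planarians sense and avoid heat without needing their photoreceptors.

Is it enough to matter? The starting half holds about 6.5 mL, which takes 27 joules per degree. If it absorbs roughly 1 to 3 watts for 120 seconds, we get about 4 to 13 °C of warming before losses. A dichroic reflector would reduce that and convection would spread it, but a gradient of several degrees is likely. The ambient controls have no such gradient, and fresh water and alternating ends won't remove it.

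So we should expect fewer worms in the brightest quadrant and more in the far ones than in the controls, which will wander and spread more evenly. It will look like near-infrared avoidance, but it will be heat avoidance. To test vision, we should use an 850 nm LED or add a few centimetres of water as a heat filter, confirm that both ends stay at the same temperature, and include a matched warming control without the beam.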